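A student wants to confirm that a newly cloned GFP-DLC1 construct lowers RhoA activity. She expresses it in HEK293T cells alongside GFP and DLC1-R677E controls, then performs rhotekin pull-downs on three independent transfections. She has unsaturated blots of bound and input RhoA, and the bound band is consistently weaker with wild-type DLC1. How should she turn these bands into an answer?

Begin with what reaches the beads. Let B be the amount of active RhoA at the basal membrane and E the amount elsewhere. Lysis combines them, so the bound band P is proportional to B + E. The input band T is proportional to all RhoA. With equal handling, A = P/T therefore tracks the active fraction across the cell.

If a regulator suppresses B while the sum barely changes, A misses the inhibition. This can happen with DLC1 in primary endothelial cells, where the basal membrane must be imaged directly.

Her cells are HEK293T, in which DLC1 lowers the sum enough for pull-downs to detect, and her question concerns that sum. The ordinary calculation applies.

She should subtract background from each band, calculate A, and form R = A(construct)/A(GFP) within each transfection. Dividing by input prevents a drop in RhoA abundance from passing as inhibition. If R is reproducibly below one for wild type, but not for comparably expressed R677E, she can report GAP-dependent inhibition of RhoA in these cells. No imaging is needed.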